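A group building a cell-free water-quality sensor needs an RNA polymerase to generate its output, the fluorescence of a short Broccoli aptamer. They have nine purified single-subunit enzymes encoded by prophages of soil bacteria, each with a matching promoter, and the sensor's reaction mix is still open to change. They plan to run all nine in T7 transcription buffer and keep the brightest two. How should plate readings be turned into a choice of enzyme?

The usual approach treats brightness in T7 buffer as a property of the enzyme, but it samples only one point on each enzyme's pH curve.

Write a reading as F(pH). Ranking on F(7.5) assumes that every curve is near its top there. Yet for some genome-mined relatives of T7 and SP6, aptamer fluorescence at 6.5 is roughly two to six times F(7.5). Most of that gain has disappeared by 7, and the signal may also fall steeply at 6. Neighbouring whole-unit readings therefore cannot reveal the peak, and F(6.5) must be measured directly.

How common such peaks are is unsettled, so these prophage enzymes each need their own pair of readings. Transcribe the 240-nucleotide Broccoli template for 4 hours at 37 °C with 10 µM DFHBI-1T at both pH values, including T7 as a reference. Use a buffer that holds each value, since Tris buffers poorly below 7.

Because the sensor's pH is adjustable, the score follows: score = max[F(6.5), F(7.5)]. Take the two highest scorers into trials with the sensor's own template.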